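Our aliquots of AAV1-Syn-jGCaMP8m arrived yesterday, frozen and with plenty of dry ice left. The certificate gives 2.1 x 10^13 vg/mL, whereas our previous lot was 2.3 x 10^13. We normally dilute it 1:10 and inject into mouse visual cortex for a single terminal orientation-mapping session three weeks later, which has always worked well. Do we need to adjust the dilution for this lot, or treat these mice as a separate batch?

No, keep your 1:10 dilution and pool these mice with the others. The lots differ by about 9 percent, which is less than the uncertainty of the titer measurement and the usual variation between injections. You will be injecting 2.1 rather than 2.3 x 10^12 vg/mL, and the shipment arrived in good condition.

Store the aliquots at -80 °C, thaw one on ice when you need it, and dilute on the day as usual. Record the lot number for each mouse, and if an ongoing comparison spans both lots, spread each lot across the groups. Your usual look at expression in the first session is all the checking this needs.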